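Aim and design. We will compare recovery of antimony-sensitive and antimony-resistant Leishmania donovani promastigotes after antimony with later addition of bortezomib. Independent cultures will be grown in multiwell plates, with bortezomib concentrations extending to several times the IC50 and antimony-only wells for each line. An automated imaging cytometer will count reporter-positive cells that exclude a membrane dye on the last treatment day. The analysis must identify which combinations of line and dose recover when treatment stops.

The natural first analysis is to normalise each well to its line's control and call the highest values the best recoverers. We will use those values only to describe cells at washout. Under this treatment, an arrested sensitive line can give near-control values while most cultures fail to regrow in three weeks, and a resistant line can give almost none at two to five times the IC50 yet regrow reliably. Counting by camera does not alter this.

Primary outcome. For each line, dose and schedule, recovery will be the number of independent cultures with regrowth by day 21 divided by the number washed. Antimony-only cultures will be scored identically. Repeated images of one well count as one culture.

Procedure. Every culture, including any that appears empty, will be transferred to a tube, washed at 1800 × g for 10 minutes and returned to a fresh well in drug-free growth medium at 26 °C. We will inspect weekly for motile promastigotes. A handful of dividing cells near the instrument's detection limit is sufficient to repopulate a well.

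Extended follow-up. Negative wells will be maintained to day 56, as recovery from antimony alone can require five weeks. Those still negative will be reported as showing no regrowth by that day.

Counts. Absolute viable counts will accompany every ratio. If, as seems likely, the contrast between a growing and an arrested control produces part of the reversal, these counts should help expose it. They will serve as predictors of recovery only if they prove to track the regrowth results.

Delay versus lasting failure. We will count viable cells in treated and control cultures, wash thoroughly, plate limiting dilutions and score weekly for eight weeks. If the sensitive cells are merely delayed, regrowth per viable cell should approach the control value. If they have lost the ability to divide, it should remain low.

Decision rule. Wherever imaging and regrowth disagree, we will classify the condition by its regrowth fraction at the stated day.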